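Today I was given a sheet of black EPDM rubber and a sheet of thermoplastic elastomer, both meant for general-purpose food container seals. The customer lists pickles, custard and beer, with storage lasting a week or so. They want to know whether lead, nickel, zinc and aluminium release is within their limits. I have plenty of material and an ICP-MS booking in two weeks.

The natural first move is to soak everything in 3% acetic acid and call that the worst case. That would answer only for the pickles. Acid usually wins for zinc and aluminium, but 50% ethanol can pull enough lead or nickel from an elastomer to fail it. For lead, the difference can pass two orders of magnitude. The evidence is too sparse to predict this from polymer type, so both sheets get both liquids.

I will cut separate replicates, count the edges in their area, and add 2 mL per cm² in polypropylene tubes. They need the full ten days at 40 °C, as a clean first day proves little. Each liquid gets its own blanks and quantification limits.

Afterwards I will add ruthenium to the extracts, dilute tenfold in 3.5% nitric acid, drive off ethanol by sonicating for 90 minutes at 70 °C, and top up before measuring.

My verdict on each element will rest on whichever ruthenium-corrected result is higher. Until then, custard and beer remain untested.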